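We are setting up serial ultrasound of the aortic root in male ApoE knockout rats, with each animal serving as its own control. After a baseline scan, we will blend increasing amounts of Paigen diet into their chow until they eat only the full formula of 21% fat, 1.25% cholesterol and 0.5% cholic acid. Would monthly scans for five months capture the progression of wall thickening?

You may never get a second scan. At full strength, that formula can wipe out knockout rats in under two weeks, although normal rats eat it for months. Death is sudden and appears to result from edema throughout the lungs. You cannot count on gradual blending to protect them, and your design exposes every animal at once.

Either follow them on chow, accepting that the mild lesions may need histology to detect, or qualify a less aggressive diet beforehand. To qualify one, put just a few knockouts on lower-fat or cholate-free feed for four weeks or longer. Watch their breathing and movement twice each day, and run lipids at the start, near day five and weekly. Take the feed away if the climb stays steep, and euthanize any animal whose breathing is labored. Examine casualties promptly, using Oil Red O on frozen sections because paraffin processing removes fat. Discard any diet that causes edema or emboli.

The picture is inconsistent across laboratories, so verify survival locally. Keep a parallel chow group too, and stay alert for later deaths.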